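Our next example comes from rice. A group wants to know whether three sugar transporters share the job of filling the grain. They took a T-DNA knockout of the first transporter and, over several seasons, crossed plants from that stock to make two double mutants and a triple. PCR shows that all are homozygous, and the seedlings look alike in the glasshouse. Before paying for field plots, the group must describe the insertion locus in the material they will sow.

Most of us would sequence one line and let it speak for the family, since DNA beside an insertion travels with it. But what did that PCR establish? The insertion is present and the intact allele is absent. The original stock could hold versions with and without a large adjacent duplication, all giving the same bands. Each cross draws from that mixture, with no crossover needed, and a comfortable glasshouse may hide the consequences.

So get long reads from every line, using the generation you will sow, and assemble each locus separately. A duplication can be longer than your reads, so also plot depth for several hundred kilobases each way, divided by the genome-wide median. About 1 is normal, 1.5 indicates a heterozygous duplication, and 2 a homozygous one. Split reads give you its ends and orientation.

If the lines differ, test whether grain filling cosegregates with the variant, and rebuild the key mutant with an independent allele of the first transporter. I cannot tell you how often relatives differ, because the evidence is thin. You find out for your lines by examining each one.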